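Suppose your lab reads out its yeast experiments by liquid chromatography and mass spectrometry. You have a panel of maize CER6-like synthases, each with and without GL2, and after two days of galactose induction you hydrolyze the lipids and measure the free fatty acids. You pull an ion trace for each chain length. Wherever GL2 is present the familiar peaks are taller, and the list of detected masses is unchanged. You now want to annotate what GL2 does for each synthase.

Regrow the panel under constitutive expression before you annotate anything. That means both genes behind GPD on high-copy plasmids, selective glucose medium, and 72 hours at 30°C, in a wild-type diploid with its own elongase intact.

Why go back to the cultures when you own such a sensitive instrument? Because it can only detect what the cells made. A maize pair can stall at the host's 28-carbon limit after two days under GAL1 and still be capable of reaching 30 carbons under the GPD conditions. Changing detectors does nothing about that. We don't know whether promoter, sugar or time is responsible, so change all three.

Put empty-vector and single-gene cultures in the same batch, and inject dilute standards to show that you could see 30:0 and beyond. Then give your table two columns, one for total amount and one for longest product. A pair earns the label "extends" when its longer product is missing from all controls and appears again in another diploid. For the rest, write "no extension detected" and name the conditions.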